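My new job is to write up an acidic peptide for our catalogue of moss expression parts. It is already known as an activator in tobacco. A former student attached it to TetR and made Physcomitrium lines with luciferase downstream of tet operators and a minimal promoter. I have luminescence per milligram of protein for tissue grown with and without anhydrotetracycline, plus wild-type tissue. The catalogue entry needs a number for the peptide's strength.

I cannot get that number yet. The drug removes TetR and peptide together, and tobacco cannot tell me which produces the light in moss. TetR itself can activate a reporter in Plasmodium berghei, though it may be silent here. I will therefore compare single-copy moss lines with and without the peptide, keeping insertion site, promoters, reporter and protein abundance alike. Strength is the untreated fusion signal divided by untreated TetR-only, each less wild type. With a negligible denominator, I will subtract instead. Unless independent experiments show a significant excess, I will enter "no detectable contribution."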